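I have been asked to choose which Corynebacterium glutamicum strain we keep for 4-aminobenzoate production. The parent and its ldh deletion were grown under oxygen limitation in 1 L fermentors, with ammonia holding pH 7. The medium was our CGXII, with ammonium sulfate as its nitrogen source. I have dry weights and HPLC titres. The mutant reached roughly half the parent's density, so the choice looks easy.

Before I blame NAD+ regeneration, I need to test the urea our recipe omits, because it can restore Δldh growth to about the parent's level. Less acid draws less ammonia, and urea also supplies CO2, although neither explanation is proven. The evidence is narrow, so I will run both strains in replicate, with and without 5 g/L filter-sterilised urea, keeping the ammonium sulfate. Meanwhile, I will shortlist by titre divided by dry biomass at one time point, checking absolute titre too. Once rescued, this poor grower could win in fed-batch.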